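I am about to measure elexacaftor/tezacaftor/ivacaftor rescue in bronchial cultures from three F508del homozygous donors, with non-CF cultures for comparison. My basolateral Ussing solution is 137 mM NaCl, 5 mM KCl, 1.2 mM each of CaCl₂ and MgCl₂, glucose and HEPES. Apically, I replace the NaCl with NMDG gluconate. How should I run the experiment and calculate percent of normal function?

What stands out is that neither bath contains phosphate and your apical bath also lacks sodium. Rescued F508del gives more current when both are present. Wild-type current does not need phosphate, so your design would probably understate percent rescue, and adding phosphate alone would not fix it.

Replace NMDG gluconate with sodium gluconate and block sodium channels with amiloride. On both sides, exchange 4.9 mM of the KCl for 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄. Keep the calcium stock apart, set the final pH to 7.4 at 37°C, and watch for precipitation.

Use these solutions for treated, vehicle and non-CF cultures alike. After forskolin, measure the drop caused by CFTRinh-172, because the forskolin step misses current that triple therapy has already switched on. Report 100 × I(treated)/I(non-CF) next to the vehicle figure.

The phosphate effect has had little independent testing, so gauge it in your donors with spare inserts lacking phosphate but matched for potassium, chloride and pH. Repeat any pilot recordings instead of scaling them up.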